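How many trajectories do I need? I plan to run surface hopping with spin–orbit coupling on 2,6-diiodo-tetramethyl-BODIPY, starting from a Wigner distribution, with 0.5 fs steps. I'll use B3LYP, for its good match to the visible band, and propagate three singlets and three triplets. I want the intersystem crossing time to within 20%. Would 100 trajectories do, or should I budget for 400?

Best answer: Going to 400 halves your sampling error, but look first at what all those runs would share. You are trusting a model because it fits something visible, and then asking it about a process that can run through states the fit never tested. Different kinds of state carry different errors, and averaging removes none of them.

Your band tests a ππ* state. The low ππ* singlets and triplets couple to each other by only a few cm⁻¹. Their strong partners, at hundreds to over 1,000 cm⁻¹, are iodine lone-pair nπ* states about 2 eV above S1. These have charge-transfer character, and B3LYP puts them over 1 eV too low. Mixing goes roughly as (coupling/gap)², so including them at those energies exaggerates it, while cutting them off loses it. The effect on crossing times hasn't been measured, but you could easily put a tight error bar on the wrong number.

Spend the first part of your budget on an ADC(2) calculation at the ground-state geometry. Request about ten singlets and ten triplets, adding roots until both iodines' nπ* states and the lowest C–I σ* states appear. Repeat with candidate functionals in the same triple-zeta basis and pseudopotential, match states by orbital character, and reject any that put those states far too low. M06-2X and Tamm–Dancoff BHLYP are the best bets, even with S1 0.4 eV too high. Then time one trajectory that includes the strongly coupled states, probably about six excited singlets and ten triplets, and size the ensemble from that cost.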